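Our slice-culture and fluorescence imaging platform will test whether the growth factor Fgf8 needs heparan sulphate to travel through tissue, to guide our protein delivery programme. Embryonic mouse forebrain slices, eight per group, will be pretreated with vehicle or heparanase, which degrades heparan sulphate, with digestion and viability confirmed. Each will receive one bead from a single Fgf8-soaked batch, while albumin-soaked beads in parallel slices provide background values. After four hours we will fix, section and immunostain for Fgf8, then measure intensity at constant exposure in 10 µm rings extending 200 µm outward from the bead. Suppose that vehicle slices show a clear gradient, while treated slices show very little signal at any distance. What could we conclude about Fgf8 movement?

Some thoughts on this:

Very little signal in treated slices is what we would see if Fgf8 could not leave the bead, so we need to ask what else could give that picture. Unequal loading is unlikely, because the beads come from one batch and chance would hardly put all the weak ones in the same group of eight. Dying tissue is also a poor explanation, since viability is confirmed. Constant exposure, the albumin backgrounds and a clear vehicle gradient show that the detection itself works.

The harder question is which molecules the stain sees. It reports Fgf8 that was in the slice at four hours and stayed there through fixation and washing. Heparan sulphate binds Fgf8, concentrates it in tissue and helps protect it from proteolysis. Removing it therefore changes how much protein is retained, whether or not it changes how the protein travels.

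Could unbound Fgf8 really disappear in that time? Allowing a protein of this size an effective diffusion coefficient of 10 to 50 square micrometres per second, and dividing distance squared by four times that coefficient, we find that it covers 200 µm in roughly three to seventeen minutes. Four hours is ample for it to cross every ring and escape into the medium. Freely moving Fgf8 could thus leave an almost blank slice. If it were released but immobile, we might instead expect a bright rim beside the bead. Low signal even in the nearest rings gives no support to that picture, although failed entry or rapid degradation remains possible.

If Fgf8 can escape that quickly for four hours, what is left in the bead? Our rings begin outside it, so we never look. A common batch guarantees similar starting loads, but each bead then sits in tissue that may alter how fast its protein leaves or decays. Treated slices could have had a broad gradient early on and lost it as their supply ran down. Whether the reservoir really shrinks that fast cannot be calculated from what we have. It has been found experimentally that it can fall substantially in heparanase-treated tissue while control beads hold steady, although that knowledge rests on few observations and the cause is unsettled.

A blank slice at four hours would therefore leave movement undecided, and normal or greater early spread would remain entirely possible. Let us add one-hour and two-hour samples and read a thin band inside every bead's rim, using one exposure short enough to avoid saturation. Only where those readings agree should we attribute a difference to the tissue, whether through retention or transport.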